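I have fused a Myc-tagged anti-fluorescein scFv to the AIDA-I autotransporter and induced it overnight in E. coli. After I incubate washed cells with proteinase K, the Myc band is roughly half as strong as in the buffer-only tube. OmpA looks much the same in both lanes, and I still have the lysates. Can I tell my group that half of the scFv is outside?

Not yet. A troublesome fusion can let protease into the periplasm, where soluble proteins may drop by nearly half although OmpA looks intact. Your blot could therefore arise without any display.

Blot those same lysates for SurA, a soluble periplasmic chaperone. Calculate treated over untreated signal for the scFv (F) and SurA (S) across replicates. If they match, tell your group that exposure was not demonstrated. If F is clearly smaller, credit only the excess loss, and confirm it by anti-Myc staining of unpermeabilized cells.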